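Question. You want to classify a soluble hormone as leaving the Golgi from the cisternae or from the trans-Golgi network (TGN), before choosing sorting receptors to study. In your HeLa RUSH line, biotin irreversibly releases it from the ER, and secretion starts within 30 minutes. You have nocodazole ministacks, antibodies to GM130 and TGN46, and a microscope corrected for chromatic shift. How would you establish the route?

Model answer. Misaligned colour channels are the obvious concern, but the microscope is already corrected. More troublesome is that molecules set out at different times and so occupy several places at once. Any single figure for such a mixture lets one part mask another. In Fabry mouse kidney, for instance, total stored lipid understates how well treatment clears some forms, because others barely respond.

Here, newcomers at the cis face can mask hormone in the TGN. With GM130 at 0 and TGN46 at 1, a 30:70 mixture reads 0.7. Fluorescence at 25–40 minutes may therefore plateau at the trans-Golgi while hormone is concentrating in the TGN, and TGN receptors would be wrongly dismissed.

Laboratories differ on this, so I would check it in this line. I would image to at least 60 minutes, when the ER should have drained, and count immunogold particles by electron microscopy at plateau times, looking for separate cis and TGN peaks. I would also insert a site for furin, a mainly TGN protease, and test whether secreted hormone is cleaved, accepting TGN passage if all three agree.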